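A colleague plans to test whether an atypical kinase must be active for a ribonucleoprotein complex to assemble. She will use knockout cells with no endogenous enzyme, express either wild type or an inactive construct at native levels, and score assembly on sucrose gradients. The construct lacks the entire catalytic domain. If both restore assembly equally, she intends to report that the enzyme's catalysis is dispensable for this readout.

A hasty review would wrongly hold up her conclusion by asking for a search for hidden ATP cleavage. That concern applies to active-site point mutants that still bind ATP. They may split it once and keep the products, which ordinary ATPase assays can miss.

Her construct has no catalytic domain, so it cannot split even one ATP, and there is no endogenous enzyme to do so instead. A single-turnover assay would add nothing. She should proceed as planned and, if the construct rescues, report that this enzyme's catalysis is dispensable for assembly.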